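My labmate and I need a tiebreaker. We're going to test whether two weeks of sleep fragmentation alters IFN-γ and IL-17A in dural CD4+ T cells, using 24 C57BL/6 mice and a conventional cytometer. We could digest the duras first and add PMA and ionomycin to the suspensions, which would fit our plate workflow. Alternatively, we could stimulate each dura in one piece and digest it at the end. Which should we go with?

A quick look at percent viability could pick your winner for the wrong reason. Expect that figure to be substantially better for immune cells from duras stimulated in one piece. The cells may really survive better, or digestion and filtering may just clear away those that died in culture. I favor your second option, provided that it gives you more live CD4+ cells and preserves their signal.

Confirm that on a few matched duras from outside the sleep cohort. Do both orders on the same day, from the same reagent batches, and give each its own unstimulated controls.

Lift each dura off the skullcap. For the one-piece version, place it in RPMI supplemented with 10% fetal calf serum, 10 mM HEPES, PMA at 20 ng/mL, ionomycin at 1 µg/mL and a 1:1,000 dilution of either GolgiPlug or monensin. After 4 hours at 37°C under 5% CO₂, move it into 1 mL RPMI with 2% fetal calf serum, 10 mM HEPES, collagenase D at 2.5 mg/mL and DNase I at 125 µg/mL. Allow 30 minutes at 37°C. Collect whatever cells stayed behind in the well and combine them with the digest. For your plate version, do the same digestion first, wash, and then stimulate.

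Filter and stain both sets alike, including a fixable viability dye, and add a known number of counting beads. Your live CD4+ total is the number of live CD4+ events per bead event, multiplied by the beads added.

Read that total together with both cytokines. An unchanged total with a higher live percentage points to simple loss of dead cells. Better survival with fainter staining could mean that less stimulant or blocker got in, or that cytokine leaked during digestion.

If the total is higher and the signal at least equal, stimulate all 24 duras whole. If the results are similar or favor suspensions, use your plate workflow.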